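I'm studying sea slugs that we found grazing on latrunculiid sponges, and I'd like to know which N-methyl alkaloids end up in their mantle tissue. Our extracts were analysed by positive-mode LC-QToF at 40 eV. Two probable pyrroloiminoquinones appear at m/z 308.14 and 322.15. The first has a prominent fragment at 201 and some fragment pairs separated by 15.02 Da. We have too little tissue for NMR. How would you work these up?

I would compare the cores of the two compounds. Those 15.02 Da gaps cannot settle anything, since pyrroloiminoquinones without methyl groups also release •CH₃ and CH₄, apparently after rearrangement.

Start by correcting any mass bias against known compounds and checking that the spectra fit makaluvamines. Your lighter precursor fits unmethylated makaluvamine D. Its 201 fragment would arise by losing •C₇H₇O while keeping one side-chain carbon, so that ion is no evidence of methylation either.

Next, verify that the precursors differ by 14.0157 Da. Look for the protonated core at 188.0818 in the lighter compound and 202.0975 in the heavier. If both shifts hold, and O-methyl or side-chain carbon does not explain them better, report "putatively unmethylated" and "putative N-methyl", respectively. An unshifted core suggests that the extra carbon lies elsewhere. Reference spectrum matches can also support the labels, but otherwise leave ambiguous features unassigned.

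The evidence behind these markers is thin, so spike makaluvamines I and A into mantle extract and check that each is classified correctly. Leave the methyl position open unless a standard matches in retention time and spectrum.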